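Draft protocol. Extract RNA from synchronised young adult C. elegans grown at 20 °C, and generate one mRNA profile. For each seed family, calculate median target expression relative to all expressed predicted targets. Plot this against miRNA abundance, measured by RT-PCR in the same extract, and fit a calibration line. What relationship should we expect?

Comments. A single line presumes that the response continues across the whole range. Suppression, though, can bottom out, leaving further variation to the things being measured.

Worm families with unshifted targets may already repress negligibly. Abundant miRNAs could then set the slope, and the line would predict too little miRNA for the most raised sets.

In mammalian profiles, lowered targets suggest abundance, but raised and unshifted targets go with similar miRNA levels, probably for this reason. Raised sets also tend to have long, GC-poor 3′UTRs. Suspect a slope followed by a plateau in worms, and check as follows.

1. Group families as lowered, unshifted or raised.
2. Compare 3′UTR length and GC content across groups.
3. Test each shifted group's miRNA abundance separately against the unshifted group's.
4. Unless the raised group proves scarcer, drop the line and report both raised and unshifted families as showing no detected repression.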